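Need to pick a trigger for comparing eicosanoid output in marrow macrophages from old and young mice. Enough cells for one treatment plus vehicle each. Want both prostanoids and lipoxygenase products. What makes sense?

I'd use sterile-filtered Staphylococcus aureus-conditioned medium. It can raise both prostanoids and lipoxygenase products, whereas brief ionophore is often weak in marrow macrophages and LPS alone gives mostly prostanoids. Its advantage varies between labs, so confirm a good signal on spare young cells first.

Plate 1 to 2 million cells per well and give 1% v/v for 3 hours at 37°C in 1.5 mL of PBS with 1 mM calcium chloride. Use one batch, give controls 1% uninoculated broth, include a cell-free blank and check viability. Stop the supernatant with two volumes of cold methanol containing deuterated standards.

If that disappoints, give 100 ng/mL LPS for 3 to 4 hours to induce COX-2, since overnight priming can suppress leukotriene synthesis. Save that medium for an LPS-only prostanoid readout, rinse, and add 2.5 µM A23187 for 15 to 30 minutes at 37°C in 1 mL of serum-free HBSS containing calcium and magnesium. Give controls the same washes and matched DMSO, and extract cells and buffer together.

If your question concerns responses to phagocytosed microbes, use opsonised zymosan instead, at about 200 µg/mL for 2 to 3 hours, accepting that differences in uptake will contribute. Whichever you choose, leukotrienes may be modest and 12/15-lipoxygenase products low.

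Process old and young mice side by side, matched for sex because female cells can yield more mediators. Normalise to cell DNA or protein, because their cultures may grow differently. A week in culture can also blunt age effects.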